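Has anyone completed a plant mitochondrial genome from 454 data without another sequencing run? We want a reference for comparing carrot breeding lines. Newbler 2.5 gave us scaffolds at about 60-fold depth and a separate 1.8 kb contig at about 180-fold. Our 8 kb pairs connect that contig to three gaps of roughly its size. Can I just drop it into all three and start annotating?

Align it at each site first. The depth ratio, 180 divided by 60, suggests three copies represented by one contig. Its ends may overlap the neighbours and may also carry sequence unique to one site. Inserting it whole would duplicate the overlaps and spread that sequence to the wrong places.

Query all contigs, in both orientations, with the kilobase adjoining each gap edge. BLASTN identity above 95% and an E-value below 1e-10 are sensible initial settings, applied to the aligned region alone. Take hits that point correctly into the gap even when the repeat's outermost bases disagree, since a full end-to-end match may exist at only one site. There is no established allowance for tip length, so view the alignments and see whether the tip matches another site's flank.

At each gap, clip the disagreeing tip, let the unique flank supply those bases, and merge the overlap once. Then remap the pairs and check spacing and junction depth. Plant mitochondrial repeats can recombine, so the pairs may support more than one arrangement.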